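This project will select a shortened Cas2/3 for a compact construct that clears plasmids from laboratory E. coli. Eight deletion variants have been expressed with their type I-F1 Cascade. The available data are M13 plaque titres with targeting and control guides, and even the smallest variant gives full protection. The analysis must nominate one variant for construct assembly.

Plaque titres will not determine the nomination. Cascade of this subtype can suppress M13 on its own, so choosing the smallest protective variant could select an inactive protein.

Candidates, full-length Cas2/3 and a Cascade-only strain will instead undergo at least three independent transformations with multicopy target and non-target plasmids. Each score will be the ratio of non-target to target colonies per microgram. Because Cascade itself partly excludes plasmids, its score will define zero Cas2/3 contribution. The smallest variant that clearly exceeds it and approaches the full-length score will advance to confirmation with purified protein.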